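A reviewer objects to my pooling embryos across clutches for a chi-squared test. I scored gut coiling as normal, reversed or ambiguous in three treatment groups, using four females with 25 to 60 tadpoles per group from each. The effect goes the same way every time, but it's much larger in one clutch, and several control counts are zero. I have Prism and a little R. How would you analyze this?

The reviewer is right, because siblings aren't independent and your clutches respond differently. I'd use an exact Cochran-Mantel-Haenszel test, which compares treatments within each clutch and tolerates zero cells.

1. Make the outcome binary, such as reversed or ambiguous versus normal. Repeat the analysis with ambiguous tadpoles excluded to show that this choice doesn't drive the result.
2. With one row per tadpole in R, subset to the control and one treatment, then run `d <- droplevels(d)` and `mantelhaen.test(table(d$group, d$outcome, d$clutch), exact = TRUE)`. Don't add anything to the zeros.
3. Repeat for the other treatment and correct the two P values with `p.adjust(c(p1, p2), "holm")`.
4. Rerun without the strongest clutch. If the effect survives, that is your most persuasive reply. If not, say that the direction is consistent but the evidence rests largely on one clutch.
5. In Prism, plot each clutch's percentages joined by lines, and supply all three categories' counts in a supplement.

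Report the common odds ratio and confidence interval, noting that the size varies between clutches. This tests the effect in these four clutches. If the reviewer wants inference across females, use a binomial mixed model with treatment effects varying by clutch, though four clutches and zero counts will probably require weakly informative priors, for example in brms.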